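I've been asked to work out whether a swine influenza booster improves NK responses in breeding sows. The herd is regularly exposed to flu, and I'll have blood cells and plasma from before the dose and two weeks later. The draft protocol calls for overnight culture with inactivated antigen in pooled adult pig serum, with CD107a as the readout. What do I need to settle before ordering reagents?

I shouldn't rely on that readout alone. In adult humans, flu already induces CD107a in pooled serum, and vaccination adds little while the serum stays fixed. That's reason to check in pigs. For changes in the cells, I'll add IFN-γ, without assuming that the human split by cytomegalovirus status carries over. For antibodies, I'll read CD107a on the same baseline cells with each sow's before and after plasma, keeping vaccine types apart. Even human results vary by lab, so I'll start by trying both assays on several sows, alongside IgG-depleted serum.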